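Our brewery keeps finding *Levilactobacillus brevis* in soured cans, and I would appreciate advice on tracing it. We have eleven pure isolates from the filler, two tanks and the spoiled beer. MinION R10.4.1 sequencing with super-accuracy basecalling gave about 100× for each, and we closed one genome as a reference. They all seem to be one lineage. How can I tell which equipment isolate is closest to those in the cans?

Most people would run Clair3 with `--haploid_precise` and mask all repeats. However, that flag can remove good SNPs misclassified as heterozygous, and blanket masking wastes others your reads resolve. Keeping all heterozygous calls makes matters worse.

Stay with mapping, but add BCFtools, which can supply positions Clair3 missed throughout. Merge both filtered lists and recount each position in all eleven isolates, using N without a convincing majority on both strands. Retain repeats with unambiguous mapping and usual coverage. Assembly suits some species better, so verify a few isolates by Illumina and compare polished assemblies before blaming equipment on a narrow margin.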